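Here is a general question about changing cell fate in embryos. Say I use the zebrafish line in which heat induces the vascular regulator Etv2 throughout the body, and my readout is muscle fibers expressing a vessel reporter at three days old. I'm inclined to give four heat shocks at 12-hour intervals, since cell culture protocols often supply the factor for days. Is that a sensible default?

Those positive fibers arise when a burst of Etv2 reaches young muscle that can still respond. In this line, one burst produces them, but four at 12-hour intervals leave none, for reasons still unclear. Continuous ETV2 over several days does generate early vessel cells in some human cultures, so in other systems you should compare a pulse against sustained expression, both with and without withdrawal.

For your fish, heat once at 24 hours postfertilization, for 30 minutes at 38.5°C, and keep them at 28.5°C until you score them.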